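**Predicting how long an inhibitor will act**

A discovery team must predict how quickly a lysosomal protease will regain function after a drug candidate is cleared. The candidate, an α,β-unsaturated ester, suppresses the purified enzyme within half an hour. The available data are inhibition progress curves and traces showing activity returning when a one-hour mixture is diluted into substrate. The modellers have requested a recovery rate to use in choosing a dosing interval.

The usual approach is to fit the returning activity and enter its rate constant as the dissociation rate. This assumes that the complex remains reversible throughout exposure. A mild Michael acceptor, however, may inhibit within minutes and become permanently attached only over hours. Progress curves cannot distinguish those states, so the model could badly underestimate the duration of action.

Before choosing a model, preincubate enzyme with excess compound for about 1 and 12 hours, provided both survive that long. Age a vehicle control with each sample so that spontaneous decay is not counted as inhibition. Dilute 100-fold into substrate at about five times Km, and calculate R as the final rate divided by the matching control rate.

If R remains substantial and stable, a reversible model is justified for that exposure period. If R falls towards zero, provisionally include an irreversible step, after which recovery requires new enzyme. Two times give only a rough rate, so add more and fit ln R against preincubation time, assuming first-order loss. Because slow release can also lower R, seek a persistent adduct by native mass spectrometry before relying on the prediction.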